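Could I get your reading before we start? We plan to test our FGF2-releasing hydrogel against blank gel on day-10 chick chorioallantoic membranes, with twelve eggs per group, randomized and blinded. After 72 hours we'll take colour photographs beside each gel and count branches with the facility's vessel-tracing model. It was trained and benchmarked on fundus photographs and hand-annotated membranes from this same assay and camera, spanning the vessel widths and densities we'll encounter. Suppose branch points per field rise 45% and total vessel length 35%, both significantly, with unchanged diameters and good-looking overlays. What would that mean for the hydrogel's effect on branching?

The first thing I'd ask is whether the tracer could be inventing the difference. A model that knew only retinas might mistake membrane folds or shell reflections for vessels, or behave unpredictably in a dense network. Yours was also trained and benchmarked on hand-annotated membranes from this assay and camera, across the relevant widths and densities. With sensible overlays as well, there is little reason to suspect an error of this size favouring one group.

Next, photographs show blood-filled vessels above a certain width, so dilation could bring existing small branches into view. Unchanged diameters argue against that as the main explanation, as widespread dilation should also widen the vessels already visible. The gel itself could provoke growth through irritation, weight or local drying, and the membrane is still developing at day 10. Your randomized blank-gel eggs share those influences, though, and imaging beside the implant avoids looking through it. Whether FGF2 acts directly on endothelium or partly through recruited cells, the difference still belongs to the loaded gel.

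That leaves what the two numbers mean together. Branch points rise by a factor of 1.45 and length by 1.35, so branches per unit length rise only about 7%. Most of the change is therefore a denser network with roughly proportionate branching. That is what ordinary angiogenesis can be expected to produce, since new branches add length too. Some junctions in a flat image will be vessels crossing, but the agreement with total length means the finding doesn't rest on junction counts alone.

I would read your result as good evidence that the FGF2 hydrogel promotes local angiogenesis, giving about 45% more visible branch points per field than blank gel at 72 hours, with a similar increase in vessel length. With twelve eggs per group as your replicates, I'd be confident in the direction and less so in the exact percentage. Go ahead as designed.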